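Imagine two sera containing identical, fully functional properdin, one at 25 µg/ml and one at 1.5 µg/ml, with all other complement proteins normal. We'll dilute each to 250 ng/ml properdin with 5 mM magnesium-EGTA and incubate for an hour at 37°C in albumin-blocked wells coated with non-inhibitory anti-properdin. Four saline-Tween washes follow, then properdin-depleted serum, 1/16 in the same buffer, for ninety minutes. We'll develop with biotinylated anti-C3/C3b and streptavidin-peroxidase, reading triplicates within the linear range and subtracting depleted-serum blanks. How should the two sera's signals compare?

To reach the same properdin concentration, we dilute one serum 1/100 but the other only 1/6, so the second brings about seventeen times as much C3, factor B and factor D. Magnesium-EGTA permits alternative pathway activation, which depends steeply on serum concentration. At 1/100 we expect almost none, but at 1/6 an hour at 37°C is ample to generate C3b and assemble convertases on the captured properdin.

Would washing remove the difference? Properdin oligomers hold clustered C3b avidly, and any C3b attached covalently to the coating proteins will stay. Our antibody will detect this material, which can also seed further deposition when we add depleted serum. The blanks never encounter the test serum, so subtracting them cannot correct it.

We therefore expect the 1.5 µg/ml serum to give the higher signal, although its properdin is no more active. For a fair comparison, we should capture in EDTA, equalise total serum with properdin-depleted serum, and restore magnesium only after washing. Wells developed straight after capture will reveal any remaining C3 carry-over.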